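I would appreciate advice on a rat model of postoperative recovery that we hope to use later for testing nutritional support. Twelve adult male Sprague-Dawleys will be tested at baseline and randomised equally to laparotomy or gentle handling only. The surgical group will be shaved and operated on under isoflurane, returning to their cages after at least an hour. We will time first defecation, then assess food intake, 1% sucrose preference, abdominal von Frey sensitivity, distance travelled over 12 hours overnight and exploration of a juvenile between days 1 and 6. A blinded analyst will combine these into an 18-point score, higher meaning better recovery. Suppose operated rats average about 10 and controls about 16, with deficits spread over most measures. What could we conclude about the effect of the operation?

I notice that the operated rats receive anaesthesia and shaving as well as a laparotomy, so I want to know whether either could plausibly produce a six-point gap.

Isoflurane can slow gut transit and briefly reduce feeding and activity. I would expect it to contribute to delayed first defecation, and perhaps slightly to the first night's readings. But it is barely metabolised and is rapidly exhaled, and healthy adult rats recover quickly from a single short exposure. To explain this result, it would have to remove a third of the scale through deficits across most measures, largely assessed a day or more later. That seems unlikely, whereas wound pain, inflammation and ileus readily explain the pattern. My rough allowance for the anaesthetic would be a point or so.

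Then I wonder about shaving, since a von Frey filament on bare skin is a different stimulus from one applied through fur. That could exaggerate abdominal sensitivity. Still, if the six measures are weighted equally, the whole component is worth only three points, and missing fur would hardly explain reduced eating, locomotion and social exploration. Clipping both groups would tidy that up cheaply, but I don't see it changing the conclusion.

I would conclude that laparotomy under isoflurane causes a substantial, broad impairment over the first postoperative week, about six points on this score relative to handling, with the surgical injury very probably responsible for most of it. An anaesthesia-only group would be needed to apportion that exactly, particularly for defecation, but your purpose doesn't require it. Nutritional support would be treating recovery from the whole procedure, and both arms of that trial would be shaved, anaesthetised and operated on. I would take the model forward, since a score of 10 against 16 leaves useful room to detect improvement.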